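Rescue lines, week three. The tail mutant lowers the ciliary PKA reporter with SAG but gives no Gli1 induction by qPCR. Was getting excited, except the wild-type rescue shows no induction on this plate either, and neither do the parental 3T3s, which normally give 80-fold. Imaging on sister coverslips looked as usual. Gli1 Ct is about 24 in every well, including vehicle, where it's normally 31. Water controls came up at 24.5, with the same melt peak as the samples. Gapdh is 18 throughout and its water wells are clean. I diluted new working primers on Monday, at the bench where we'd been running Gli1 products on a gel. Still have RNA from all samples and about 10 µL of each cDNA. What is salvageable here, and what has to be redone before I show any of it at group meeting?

Your RNA and imaging are salvageable, and probably the cDNA, but all the Gli1 qPCR needs redoing. This is almost certainly Gli1 amplicon carryover, most likely into Monday's primers. An 80-fold induction from Ct 31 lands near 24.7, so a background at 24.5 would hide nearly the whole response. You can't subtract that out, and the plate tells you nothing about the mutant yet.

1. Discard the working primers and any water or master mix opened at that bench. Clean surfaces and racks with fresh 10% bleach, then water, and set up elsewhere with pre-PCR pipettes and filter tips.
2. Before spending cDNA, run Gli1 water controls with fresh reagents and newly diluted primers. If the stocks were opened at the gel bench, reorder them today. Clean Gapdh blanks don't clear the shared reagents, since those primers can't see Gli1 product.
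3. Once the blanks are negative, test parental vehicle and SAG cDNA, diluting a small portion fivefold. Expect a gap of about six cycles. If vehicle still comes up early, remake the cDNA, including no-RT controls to check the RNA.
4. Rerun all the lines together with Gapdh, adding Ptch1 as an independent readout.

If contamination persists, order Gli1 primers that sit outside the old amplicon, or blot for GLI1 protein. A dUTP/UNG mix helps prevent a repeat, but won't remove old product made without dUTP.

For group meeting, show the imaging with its controls and say that transcription is pending. Hold the claim that the mutant lowers ciliary PKA without inducing Gli1 until parental and wild-type rescue cells both induce on a clean plate, ideally across three independent experiments. The first rerun should take only a day or two.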